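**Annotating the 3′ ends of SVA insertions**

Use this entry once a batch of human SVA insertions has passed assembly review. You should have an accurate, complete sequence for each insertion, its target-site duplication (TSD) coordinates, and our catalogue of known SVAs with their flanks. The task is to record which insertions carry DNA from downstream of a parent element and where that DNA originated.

1. Keep every non-SVA, non-poly(A) segment preceding the downstream TSD. Transductions can measure just 9 bp or so, and a 30 bp minimum undercounts them.
2. Compare short segments with the flanks of closely related SVAs, since genome-wide mapping cannot place them. Require a match immediately after the candidate's tail, beginning with its TSD, which is often all that was carried. Log nonmatches as unresolved.
3. When longer segments map repeatedly, find the origin by excluding hits followed by poly(A) or sharing an SVA's TSD pair. Those are probably transduced copies, so demanding uniqueness would lose real events.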